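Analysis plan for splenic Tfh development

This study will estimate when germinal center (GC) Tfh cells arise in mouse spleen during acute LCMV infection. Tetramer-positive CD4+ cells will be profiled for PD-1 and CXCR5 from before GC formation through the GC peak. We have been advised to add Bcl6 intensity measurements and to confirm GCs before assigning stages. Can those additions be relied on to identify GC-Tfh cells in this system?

They can show whether GCs exist and whether high-gate cells have reached peak Bcl6, but they supply no validated cutoff. In influenza-draining nodes, they distinguish early, Bcl6-intermediate PD-1^hi CXCR5^hi cells from mature ones. That mismatch differs among laboratories and is not established in spleen, so we will compare pre-GC and peak Bcl6 intensities under matched settings, alongside GC B cell counts and sections.

If the gate fills only with GCs, we will retain standard gating. If early Bcl6 matches the peak, GC evidence will set onset. If it is intermediate, onset will require both higher Bcl6 and confirmed GCs.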